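To record current through a nanopore, one must first stretch an insulating membrane over an oiled aperture. An oil mixture that works for plain lipid can leave a polymer-containing membrane leaky, perhaps by upsetting its packing. With hexadecane alone, both can seal.

Plant breeders raising embryos from eggplant pollen can also misjudge their material. Certain lines yield only disorganised growth on the usual medium, although another medium gives embryos, and nobody knows which ingredient matters. In each case, an established recipe makes a capable newcomer look defective.

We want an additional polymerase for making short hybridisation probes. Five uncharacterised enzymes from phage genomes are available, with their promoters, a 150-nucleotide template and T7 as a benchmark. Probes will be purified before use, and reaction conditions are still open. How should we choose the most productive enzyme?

These candidates have separate histories, and any single recipe will penalise those it fits worst. Borrowing T7's buffer would be like borrowing the oil or the medium, and could cost us the best producer. Unlike the membranes, however, the enzymes may have no condition that suits them all.

Mined phage polymerases can peak steeply near pH 6.5, making two to six times what they make in T7 buffer, although few have been examined. Neutral pH is not low enough to reveal this reliably. Begin with 40 mM MES at 6.5 and HEPES at 7.5, measuring pH at 37 °C with nucleotides and magnesium present. Choose by each enzyme's best yield of purified, full-length probe.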